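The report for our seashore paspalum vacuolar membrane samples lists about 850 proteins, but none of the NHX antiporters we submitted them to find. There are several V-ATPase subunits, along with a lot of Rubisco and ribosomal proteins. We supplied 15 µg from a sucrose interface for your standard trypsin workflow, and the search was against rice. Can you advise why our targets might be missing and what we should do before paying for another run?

Most likely the NHX proteins were below detection. They are scarce and hydrophobic, giving few good tryptic peptides. The V-ATPase subunits suggest tonoplast is present, but Rubisco and ribosomes are taking up much of the instrument's time. The rice search may also have missed them, since one amino acid difference usually prevents a peptide match.

Start by requesting a new search of the existing data against the Paspalum vaginatum proteome, plus any NHX sequences you have. This needs no new sample. Also look for V-PPase and TIP aquaporins. If those abundant membrane proteins are weak, enrichment or digestion needs improving. If they are strong, NHX abundance is the likely limit.

If NHX is still missing, wash fresh membranes in ice-cold 0.1 M sodium carbonate for 30 minutes and pellet at 100,000 g for an hour to remove soluble and peripheral proteins. Start with about 100 µg, as much will wash away, and check V-PPase enrichment by blot. Salt-treated roots would avoid Rubisco, if they suit your question.

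For that run, request solubilisation in 5% SDS with S-Trap or SP3 cleanup, Lys-C plus trypsin, and either DIA or peptide fractionation for depth. Pilot one sample before paying for the set. If only the NHXs matter, or the pilot fails, targeted PRM on peptides from their hydrophilic C-terminal tails is the most sensitive option.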